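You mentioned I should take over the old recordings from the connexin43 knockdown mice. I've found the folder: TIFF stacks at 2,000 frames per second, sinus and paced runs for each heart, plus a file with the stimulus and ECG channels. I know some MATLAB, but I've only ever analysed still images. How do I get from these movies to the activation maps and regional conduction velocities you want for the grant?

Treat each pixel as a voltage trace and find when its upstroke occurs. Those times form the activation map, and its gradient gives velocity. Start with one paced control run, and find the millimetres per pixel first.

1. Load the stack with tiffreadVolume. Frames are 0.5 ms apart.
2. Mask the background, remove drift and invert the signal if upstrokes point downwards.
3. Smooth over 3×3 pixels, then average 10 to 20 beats aligned to the stimulus, checking capture on the ECG.
4. Normalise each pixel and interpolate the time at which it crosses 50% amplitude. Check upstrokes over the thin right ventricle for a slow second phase, probably from the septum beneath, which makes this crossing late. If present, also time the whole map by peak Savitzky-Golay derivative and report both. Retiming only reduces the error, so a 1 to 2 ms lag there may still be artefact.
5. Plot with contourf, using 1 ms isochrones and a common colour scale.
6. Fit planes, t = ax + by + c, over 5×5 or 7×7 neighbourhoods. Speed is 1/sqrt(a² + b²), and 1 mm/ms equals 100 cm/s.
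7. Take medians in matching regions, separating longitudinal from transverse spread and excluding edges, collisions and the millimetre around the electrode.

Expect roughly 60 to 80 cm/s along fibres and 30 to 45 across them in controls. Use sinus runs only for activation patterns, because breakthrough from below inflates surface velocity. Compare matched pacing rates, blind to genotype, with each heart counting once.

If the deadline is close, ElectroMap is free, runs in MATLAB and does most of this.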